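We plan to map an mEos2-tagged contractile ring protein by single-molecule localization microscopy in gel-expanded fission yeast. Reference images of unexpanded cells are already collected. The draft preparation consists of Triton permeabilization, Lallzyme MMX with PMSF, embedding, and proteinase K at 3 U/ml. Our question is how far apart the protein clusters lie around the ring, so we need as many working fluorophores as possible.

The preparation will be amended to remove PMSF. At such a low proteinase K dose, homogenization seems to depend partly on stray protease in the Lallzyme. If that is blocked, the gel can swell while the cells inside lag or deform. Precise localizations would then describe a distorted ring, and dividing by the gel's expansion factor would understate the spacing.

We will conserve mEos2 by dropping the initial Triton treatment, which costs signal itself and makes wall digestion more damaging. Polymerization will include 0.05% fresh glutathione against radical damage. Proteinase K will be assayed on casein, and its nominal dose set to 3 U/ml divided by the active fraction. Digestion will last 30 minutes at 37°C.

Before acquisition, we will compare cell widths and nuclear diameters with the references. Both must rise roughly fivefold, and cluster distances will be divided by this cellular factor. Because the evidence for the protease's role is limited and indirect, we will also inspect a spare aliquot treated with PMSF to see whether it expands worse in our hands.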